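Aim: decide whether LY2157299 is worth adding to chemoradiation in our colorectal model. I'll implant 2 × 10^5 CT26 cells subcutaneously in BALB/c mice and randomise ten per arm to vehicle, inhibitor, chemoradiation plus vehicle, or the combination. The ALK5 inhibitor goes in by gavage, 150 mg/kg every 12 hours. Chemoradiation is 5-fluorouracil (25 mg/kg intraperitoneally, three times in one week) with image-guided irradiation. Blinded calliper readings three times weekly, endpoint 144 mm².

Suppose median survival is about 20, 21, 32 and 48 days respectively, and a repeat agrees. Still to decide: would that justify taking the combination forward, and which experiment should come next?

I'm picturing a T cell arriving in an irradiated CT26 tumour. Dying cells are releasing antigen, but radiation also activates TGF-β, which restrains the T cell's recruitment and killing. Blocking that signal could do little in an untreated, fast-growing tumour and much more after chemoradiation. That fits a gain of one day alone and sixteen in combination.

Would the cell experience only ALK5 inhibition? Probably not, since LY2157299 also inhibits ALK4, and at this dose activin signalling may well be reduced. That could contribute materially, and phospho-SMAD2 wouldn't distinguish the two because both receptors feed it. But the decision is whether this compound is worth adding. Even a benefit arising entirely through ALK4 would still be a benefit, so this limits only what I can claim about the target.

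I also wonder what happens between gavages. The drug clears within hours in mice, so the cell probably regains some signalling before the next dose. That would complicate a negative result, but it wouldn't create extra survival. The mice also experience repeated restraint and irradiation handling, but the two chemoradiation arms share both, so stress is a poor explanation for their separation.

I would take the combination forward, provided that weight loss and other toxicity are acceptable. A repeated increase from 32 to 48 days is a 50% longer time to the size endpoint, although it doesn't by itself establish cure or formal synergy. Next I would run chemoradiation with and without inhibitor, each with anti-CD8β or isotype control, starting depletion before treatment and confirming it in blood. A satellite group sampled at a fixed interval after dosing would show tumour CD8 infiltration and phospho-SMAD2 suppression. I expect depletion to remove much of the added benefit. If it does, deleting ALK5 in CD8 cells would be the way to pursue which receptor matters.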